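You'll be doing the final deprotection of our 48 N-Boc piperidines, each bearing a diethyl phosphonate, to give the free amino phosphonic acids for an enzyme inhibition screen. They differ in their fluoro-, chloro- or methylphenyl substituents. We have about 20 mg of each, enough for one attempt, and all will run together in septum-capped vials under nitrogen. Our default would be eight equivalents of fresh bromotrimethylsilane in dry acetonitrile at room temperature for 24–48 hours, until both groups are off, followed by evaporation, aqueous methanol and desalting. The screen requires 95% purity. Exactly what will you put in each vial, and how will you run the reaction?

At a molecular weight near 420, I have about 48 µmol per vial, so eight equivalents of TMSBr is 50 µL. Two equivalents go to the phosphonate and one or two to Boc. Even 100 ppm water in 0.5 mL of acetonitrile is only about 2 µmol, so the excess is ample. The aryl substituents and P–C bond should survive.

But what accumulates under the septum? Dealkylation releases two equivalents of ethyl bromide, about 0.2 M, and most stays dissolved despite its volatility. If the piperidine is protonated, that hardly matters. However, fresh TMSBr in dry solvent contains little HBr, and Boc cleavage through the silyl carbamate need not supply a proton. Elimination from tert-butyl bromide may provide some, but I can't count on the nitrogen staying fully masked.

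My rough guess for a piperidine reacting with ethyl bromide in acetonitrile is 10⁻⁴ to 10⁻³ M⁻¹ s⁻¹, giving the free amine a half-life of one to ten hours. Even if only 1% were free, 48 hours would give roughly 3–30% N-ethylation. Those figures are uncertain, but my whole impurity allowance is 5%, and desalting won't remove an N-ethyl amino phosphonic acid.

Shortening the reaction risks leaving monoester, while venting loses TMSBr too. Removing Boc first with acid costs one evaporation and ensures that the nitrogen is protonated before any ethyl bromide forms. With one attempt per compound, N-ethylation is plausible enough to justify that change.

I'll give each vial 0.4 mL of dichloromethane and 0.2 mL of TFA for about an hour at room temperature, then evaporate, co-evaporate with toluene and dry under vacuum, without neutralizing. To each salt I'll add 0.5 mL of dry acetonitrile and 50 µL of TMSBr under nitrogen. Trifluoroacetate will consume an equivalent or two, leaving the hydrobromide and sufficient reagent. I'll stir at room temperature until LC-MS shows no monoester, probably about 24 hours, then evaporate thoroughly, add 1 mL of aqueous methanol and desalt.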